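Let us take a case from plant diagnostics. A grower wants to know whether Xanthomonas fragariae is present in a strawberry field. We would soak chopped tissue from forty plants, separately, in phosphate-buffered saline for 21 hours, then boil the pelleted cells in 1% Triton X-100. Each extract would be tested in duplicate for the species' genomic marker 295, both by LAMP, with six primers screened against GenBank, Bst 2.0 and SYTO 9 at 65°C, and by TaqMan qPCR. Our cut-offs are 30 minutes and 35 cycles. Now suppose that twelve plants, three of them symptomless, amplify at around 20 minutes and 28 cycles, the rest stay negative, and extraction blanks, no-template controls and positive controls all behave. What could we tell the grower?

Let's follow the sample through and ask what could make twelve plants look positive. The saline releases bacteria, but over 21 hours it also draws out nutrients and phenolics, and may let other microbes grow. Pelleting discards most soluble inhibitors, boiling releases DNA, and a little carried-over Triton is generally tolerated by both polymerases. These steps could alter the yield or hide a weak positive, but they can't create the target sequence.

Could we be amplifying a relative or another strawberry resident? SYTO 9 reports any double-stranded DNA, so LAMP alone leaves some room for doubt, and a GenBank screen covers only sequenced organisms. But an impostor would have to match both the six LAMP primers and the qPCR primers and probe well enough to amplify comfortably inside both cut-offs. Since the assays share a marker, an unknown organism carrying nearly the same sequence could fool both. For a marker selected to distinguish this species, that is far less likely than X. fragariae being on its usual host.

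Then we have the blades, boards and tubes. A blade could carry bacteria between plants without affecting the blanks. However, 28 cycles is roughly a hundred times more target than our cut-off, and twelve similar signals alongside 28 clean negatives fit trace carry-over poorly. Even transfer between plants would mean that the organism was in the sampled material.

We can tell the grower that X. fragariae is present in the field, detected in twelve of forty sampled plants. The three symptomless positives are credible because the bacterium can infect latently, so removing only visibly diseased plants won't clear it. The 30% figure describes the field only if sampling was representative, and negative plants aren't guaranteed clean. We would advise limiting overhead irrigation, avoiding work among wet plants, cleaning tools and not propagating from this stock.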